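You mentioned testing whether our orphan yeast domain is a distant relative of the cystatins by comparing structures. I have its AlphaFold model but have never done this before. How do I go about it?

Start with a DALI search, which runs in your browser.

- Trim the model to your domain in ChimeraX or PyMOL, removing tails with pLDDT below 70 (stored in the B-factor column). A low-confidence core makes the test inconclusive.
- Search the PDB, then compare pairwise with chicken cystatin (1CEW). Use Foldseek to cover predicted structures too.
- Check that the match spans the helix and the antiparallel sheet wrapped around it, with the same strand order.

DALI Z-scores above 8 are encouraging, 2 to 8 are ambiguous, and below 2 are noise. Unrelated proteins also adopt this fold, so check whether cystatins outrank other families, and run HHpred for independent sequence evidence. Without that or shared conserved features, call the domain cystatin-like rather than a relative.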